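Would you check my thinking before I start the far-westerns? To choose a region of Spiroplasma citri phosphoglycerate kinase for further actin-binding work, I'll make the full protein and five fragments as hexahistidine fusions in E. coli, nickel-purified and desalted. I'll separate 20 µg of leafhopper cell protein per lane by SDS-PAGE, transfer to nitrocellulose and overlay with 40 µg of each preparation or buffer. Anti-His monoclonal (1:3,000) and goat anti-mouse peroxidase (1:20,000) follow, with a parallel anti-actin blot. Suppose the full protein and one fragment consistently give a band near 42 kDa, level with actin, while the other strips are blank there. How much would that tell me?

I first wonder whether E. coli proteins carried through nickel purification could produce the signal. A contaminant would have to bind a 42 kDa leafhopper protein, be recognized by the anti-His monoclonal and occur in only two of six similarly made preparations. That is unlikely, and the four blank fragments also argue against binding through the tag. The buffer strip excludes direct antibody recognition of a leafhopper protein.

Next I ask whether the band is really actin. Other proteins migrate near 42 kDa, so alignment alone cannot identify it, although actin's abundance makes it the likeliest partner. An overlay on purified actin would settle that early in the follow-up.

I also consider that a blank fragment might fold poorly, have a split binding site or need native actin. That limits what I can exclude, but it does not weaken the positive fragment.

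I would take the result as good evidence that this fragment contains a region sufficient to bind a blotted protein that is very probably actin, and as a sound reason to choose it. Binding to native actin, affinity and whether this is the only binding region would remain for the next experiments.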